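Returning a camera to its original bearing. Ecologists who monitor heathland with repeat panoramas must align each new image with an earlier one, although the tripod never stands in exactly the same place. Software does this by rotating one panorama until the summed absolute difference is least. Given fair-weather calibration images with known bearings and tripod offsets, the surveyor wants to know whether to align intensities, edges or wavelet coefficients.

Black out the sky in both panoramas before judging any encoding against pixel intensities. A shrub outlined against bright sky contributes far more to the difference score than a shrub seen against other plants. Alignment therefore probably follows nearby outlines, which are the ones most displaced by moving the tripod. Edges and wavelet details are zero wherever the sky is uniform, and so enjoy an advantage that a simple mask can also provide. At 1°/px, that mask can turn one of the poorest options into a rival to edges that outperforms wavelets.

To make it, convert to greyscale and select a threshold from the intensity histogram. View the selection to ensure that pale rocks and paths are excluded. Set the selected pixels to zero without altering the rest, and check that the sky now contrasts less with the land, since zero need not suit every scene. Report both pixel versions, treating the masked one as the standard.

Evaluate each candidate at 0.5, 1, 2 and 4°/px. Magnitudes of first-level vertical Haar details are the starting point for wavelets, with horizontal details worth trying at low resolution. An alignment fails when its error exceeds 22.5°, and a candidate's tolerance is the sideways offset at which 10% of stations fail. Recalculate with other angular limits to confirm the order. An encoding improves on intensities only if its tolerance exceeds that of the masked images.

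Resolution matters because wavelets gain from the fine texture of distant, stable vegetation. Smoothing removes that texture and hands influence back to the foreground. Adding up coefficient magnitudes within each column reveals where the influence lies.

Finally, repeat the evaluation with the camera pitched and rolled by 5° and 10°, and with part of the scene hidden. Coarse edge maps are vulnerable to pitch, and masked pixels to obstruction. These tendencies are known chiefly from simulation and should be remeasured for local vegetation and dark skies.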